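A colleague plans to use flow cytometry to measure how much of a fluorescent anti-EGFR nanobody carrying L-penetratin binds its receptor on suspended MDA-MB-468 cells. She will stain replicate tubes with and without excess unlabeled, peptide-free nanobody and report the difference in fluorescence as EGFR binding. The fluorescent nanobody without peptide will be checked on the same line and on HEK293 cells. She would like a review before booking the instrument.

Subtracting blocked from total fluorescence is the standard calculation, but it credits EGFR with everything the blocker removes, including any off-target binding. With a radiolabeled anti-EGFR nanobody carrying L-penetratin, excess peptide-free nanobody removes part of the binding even on nominally receptor-negative HEK293 cells. Her difference therefore cannot be assumed to be even a minimum for receptor binding. Her peptide-free control would give no warning, since the plain nanobody barely binds those cells.

Why would negative cells show blocking? The nanobody portion might make nonspecific surface contacts that the blocker competes away, or the cells might carry a little EGFR, with penetratin stabilizing binding to it. Neither explanation is established. She needs a control either way, but the question affects which cells she uses, because subtracting a drop caused by trace receptor would discard real signal.

The effect is known in monolayers at 37 °C, with picomolar tracer and micromolar blocker. It may or may not carry over to fluorescent staining in suspension, so she should check it in her own tubes.

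1. Obtain verified receptor-free cells, preferably an EGFR knockout of MDA-MB-468.
2. Stain both lines with the actual conjugate, with and without blocker, in replicate. Match concentrations, cell numbers, time, temperature, washes and cytometer settings.
3. Calculate total minus blocked fluorescence for each line.
4. Compare the knockout's drop with replicate scatter. If it is larger, some blockable fluorescence is independent of EGFR.
5. If so, first try subtracting the knockout's drop from the parent's. This unvalidated correction assumes the same displaceable background on both lines, so give it as an estimate together with the original difference.

She should book the instrument with the extra tubes included, and call any difference measured before then "blockable" fluorescence.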